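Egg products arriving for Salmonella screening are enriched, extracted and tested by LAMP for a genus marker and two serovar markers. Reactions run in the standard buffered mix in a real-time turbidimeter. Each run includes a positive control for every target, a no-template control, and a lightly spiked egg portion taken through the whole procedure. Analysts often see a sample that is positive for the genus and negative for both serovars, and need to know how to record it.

Record this pattern as it reads. Negative LAMP results need special caution when the signal comes from a pH dye, because a primer set weakened by food extract can amplify without producing enough acid to shift the colour. This bench measures turbidity from the magnesium pyrophosphate formed during DNA synthesis. That signal does not depend on a fall in pH, so the ordinary procedure applies.

1. Check that each positive control crossed the threshold within its accepted time, which shows that the reagents and primer sets worked.
2. Check that the no-template control stayed flat, since carryover could otherwise account for the genus signal.
3. Check that the spiked portion was detected, which shows that enrichment and extraction succeeded.
4. Enter the sample as presumptive Salmonella with the two serovar markers not detected. This is a plausible result, because the panel covers only two of many serovars.
5. Send the broth for the usual culture confirmation of a positive screen, and discard the reaction tubes unopened. Searching them for hidden product would add a contamination risk for no useful gain.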